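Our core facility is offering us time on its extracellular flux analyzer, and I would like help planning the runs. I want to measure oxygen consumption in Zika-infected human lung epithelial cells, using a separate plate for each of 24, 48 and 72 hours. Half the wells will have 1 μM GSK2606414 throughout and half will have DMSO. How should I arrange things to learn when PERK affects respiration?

Late readings from such cultures come from cells with two sensors altered: the drug blocks PERK phosphorylation and, at 48 and 72 hours, partly suppresses IRE1α phosphorylation too. Neither an oxygen trace nor an early validation reveals this.

Give every analyzer plate a sister plate, including mock wells, and lyse it at run time. Blot PERK for its shift and phospho-IRE1α against total IRE1α, comparing drug with DMSO. Assign respiration changes to PERK where it alone is inhibited, as expected at 24 hours. For later runs with both reduced, attribute them to a treatment lowering both sensors' phosphorylation.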